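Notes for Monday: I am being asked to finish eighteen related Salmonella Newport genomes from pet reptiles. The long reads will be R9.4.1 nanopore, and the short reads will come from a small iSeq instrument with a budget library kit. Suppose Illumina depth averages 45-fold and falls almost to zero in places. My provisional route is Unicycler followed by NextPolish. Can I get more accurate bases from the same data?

The candidate addition is medaka, which polishes with nanopore reads. In Newport Unicycler assemblies with deep Illumina coverage, it pushes errors into the low thousands, yet after NextPolish there are several times fewer than with NextPolish alone. That depends on NextPolish repairing the damage, and I cannot assume it will where my coverage thins out. Omitting medaka could waste accuracy, while including it could strand new errors.

Medaka takes minutes, so I will make two versions of two isolates. One gets a single medaka round with my basecaller's model, and both get four NextPolish rounds. I will align the finished pairs with MUMmer.

A PacBio HiFi reference from each isolate would be the best judge of disagreements. Without one, I will try reading both sets of alignments at each site, favouring uniquely placed Illumina reads in single-base runs, where nanopore reads often slip.

If most sites are undecidable, I will exclude them when comparing isolates. If medaka wins at most sites, the other sixteen get it. If it ties or loses, I will leave it out.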